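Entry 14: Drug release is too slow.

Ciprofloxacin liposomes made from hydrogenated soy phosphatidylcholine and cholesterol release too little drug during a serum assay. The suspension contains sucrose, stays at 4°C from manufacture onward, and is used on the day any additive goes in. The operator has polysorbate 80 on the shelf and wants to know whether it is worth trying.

Yes, try it. Polysorbate 80 causes trouble when these liposomes are frozen, because the lipid agglomerates despite sucrose. Frozen preparations call for polysorbate 20 or Brij 30, and even those mainly add a burst, with the crystallized remainder releasing at about half the unfrozen rate.

Your suspension stays liquid throughout, so neither concern applies. Prepare a few polysorbate 80 concentrations and a surfactant-free control, let them equilibrate, and measure free drug from time zero in serum at 37°C. Take the lowest concentration that gives the release you need.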